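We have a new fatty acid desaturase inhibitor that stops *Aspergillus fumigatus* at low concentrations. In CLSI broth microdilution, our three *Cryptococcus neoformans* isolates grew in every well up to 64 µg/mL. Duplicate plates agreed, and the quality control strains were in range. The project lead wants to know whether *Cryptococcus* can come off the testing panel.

**Before removing the species**

1. Retest in both air and 5% CO2. Tissue levels of CO2 alter cryptococcal membranes and can reveal activity that air testing misses, however well duplicates agree.
2. Prepare two twofold series, 0.125–64 µg/mL, in RPMI 1640 with 165 mM MOPS, pH 7. Exclude serum and Tween 80 because they supply fatty acids.
3. Inoculate from one suspension to 1,000 cells/mL in 200 µL per well, so the plates start alike. Use gas-permeable seals to admit CO2.
4. Hold both at 35°C for 72 hours, so temperature cannot explain a difference.
5. Read the minimum inhibitory concentration (MIC) at complete visual inhibition. Check pH and each plate's drug-free growth, since CO2 alone slows some isolates.
6. Divide the air MIC by the CO2 MIC. Trust repeatable ratios of four or more, because twofold differences are ordinary noise.
7. Report both values. Keep *Cryptococcus* if its CO2 MIC approaches the *Aspergillus* value, and deprioritize it if both plates show no activity.

Evidence beyond triazoles is thin, so measure this for every compound.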